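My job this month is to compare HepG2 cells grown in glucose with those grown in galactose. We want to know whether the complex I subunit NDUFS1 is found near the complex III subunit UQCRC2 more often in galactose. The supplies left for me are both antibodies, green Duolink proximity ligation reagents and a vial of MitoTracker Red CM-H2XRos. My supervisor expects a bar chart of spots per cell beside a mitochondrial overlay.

The chart and the overlay need different coverslips. Cells given this MitoTracker before fixation can yield fewer spots, and the two sugars may produce different membrane potentials, so I cannot assume equal uptake or equal undercounting. For each medium, I will count on unstained coverslips. Sister coverslips, stained and assayed alongside, will provide the overlay and mitochondrial volume, with immunofluorescence supplying content instead if potential differs. Their spots stay out of the chart. Little is known about how large the loss is, but imaging both sets identically would let me check it in each medium.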